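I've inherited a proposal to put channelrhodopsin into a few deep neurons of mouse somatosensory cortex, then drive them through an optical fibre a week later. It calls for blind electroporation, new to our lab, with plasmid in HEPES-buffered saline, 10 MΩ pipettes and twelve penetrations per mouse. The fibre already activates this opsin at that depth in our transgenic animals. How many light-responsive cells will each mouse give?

Insufficient light is what everyone will ask about, but the transgenics show that enough arrives.

The step I keep returning to is the moment when the barrier between pipette and cytoplasm gives way. For that interval, "physiological" ought perhaps to mean like the inside of a cell. Fluid that mimics the outside could run down its ion gradients.

That's only a hypothesis, but the practical warning is close to home: in mouse visual and motor cortex, saline-filled pipettes locate neurons well and fail to label them. I should therefore expect few or no responsive cells, with nothing amiss during surgery. We'd probably waste months adjusting the optics.

I'll replace the saline with potassium gluconate internal solution. The recipe is 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP, pH 7.3, 290 mOsm. Each advance ends at an 8–10% resistance rise, and any silent cell must fire to a 2–5 ms pulse of 10–200 nA before I electroporate. I'll budget for about two expressing neurons per mouse, and confirm expression histologically in the first three.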